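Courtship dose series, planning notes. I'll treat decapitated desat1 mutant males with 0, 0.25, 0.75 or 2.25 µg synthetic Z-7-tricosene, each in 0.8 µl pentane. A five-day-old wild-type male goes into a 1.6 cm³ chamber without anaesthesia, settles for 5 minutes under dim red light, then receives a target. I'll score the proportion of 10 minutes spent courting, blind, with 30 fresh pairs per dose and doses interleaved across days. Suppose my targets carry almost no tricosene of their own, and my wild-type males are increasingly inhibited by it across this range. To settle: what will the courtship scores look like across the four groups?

Let's put dose on the horizontal axis and courtship on the vertical, and work out where the curve starts. Our solvent-only targets carry almost no tricosene, so they lack a major signal that normally deters another male. Being decapitated, they do little to flee or reject him, and dim red light makes him rely largely on chemical cues and touch.

The first thing we should consider is a floor. These targets are still male, may carry cis-vaccenyl acetate, and lack female dienes, so could courtship be too low for us to see any inhibition? That would require the controls to be almost ignored. However, males depleted of their inhibitory hydrocarbons do attract courtship, and in a 1.6 cm³ chamber our tester will meet the target repeatedly. We should expect less courtship than a virgin female would receive, but enough to leave room for a decline.

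Next, could pentane strip or redistribute the target's own hydrocarbons? It could move some around, but 0.8 µl evaporates quickly, leaving them largely on the fly. Every group gets the same volume, so any effect should shift the baseline without creating a dose trend.

Finally, could the response saturate at our lowest dose? A normal male carries very roughly a microgram of 7-tricosene, so our series runs from below to above the natural load. With inhibition increasing across this range, as we have supposed, early saturation isn't a concern, although the top two groups may draw closer as scores approach zero.

We should therefore see mean courtship fall with dose: highest with pentane alone, lower at 0.25 µg, lower again at 0.75 µg and lowest at 2.25 µg. Individual scores will overlap, with more males barely courting at the higher doses. We can't fix the exact percentages in advance, but the plan should reveal that ordering as it stands.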